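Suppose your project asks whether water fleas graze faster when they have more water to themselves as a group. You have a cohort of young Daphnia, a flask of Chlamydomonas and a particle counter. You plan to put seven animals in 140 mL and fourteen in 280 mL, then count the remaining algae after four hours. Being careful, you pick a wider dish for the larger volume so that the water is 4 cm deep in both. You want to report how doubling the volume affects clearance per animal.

Equal depth sounds like good control, but work out the diameters. They are about 6.7 and 9.4 cm, so depth divided by diameter falls from 0.60 to 0.42. You have changed the shape, and shape changes grazing. Widening generally raises clearance, whereas deepening lowers it. Had you just topped up the smaller dish, you might have reached the opposite conclusion.

Why? In relatively tall water, the animals spend longer swimming upward, rest more and probably meet less food. That explanation rests on correlation, but the effect appears even when oxygen and ungrazed algae are unchanged.

So first, calculate r = h/D from water depth and internal diameter, and choose one value for both volumes. Let us take 0.6.

Second, and this matters most, size your vessels with D = (4V/(πr))^(1/3) and h = rD. Your small dish stays as it is. The 280 mL vessel becomes 8.4 cm wide, with water 5.0 cm deep.

Third, notice that absolute depth still differs. This scaling has not been directly tested, so repeat both volumes at another ratio, say 0.35, and test the interaction between volume and ratio.

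Fourth, hold body size, animals per litre, starting food and intermittent mixing constant. Give each geometry about six grazed vessels and six without grazers.

Fifth, calculate clearance as V × ln(Cc/Cg)/(Nt), where Cc and Cg are the final control and grazed densities, N is the number of animals and t is time.

Sixth, verify that oxygen and control densities agree among shapes. To examine behaviour, film from two perpendicular directions and divide total distance by total time, rests included.

Finally, before replacing an established assay's vessel, run old and new together. Our knowledge covers young Daphnia and Moina in a few hundred millilitres, roughly 3 to 6 cm deep. In a big tank you must measure the effect yourself, and directional light or predator cues may override it.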